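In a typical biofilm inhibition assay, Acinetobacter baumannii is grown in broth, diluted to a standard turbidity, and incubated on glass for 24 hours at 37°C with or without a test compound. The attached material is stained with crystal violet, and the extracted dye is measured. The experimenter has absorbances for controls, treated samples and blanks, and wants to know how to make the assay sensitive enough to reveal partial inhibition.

Two inocula with the same optical density can yield very different amounts of biofilm, because cells retain effects of their earlier growth. In this species, a static starter yields much more on glass at 24 hours than a shaken one. Standardizing turbidity alone therefore leaves a major influence uncontrolled.

Let S be the blank-corrected control signal. A compound that prevents a fraction f of the biofilm lowers the reading by f × S. This drop must clearly exceed the replicate scatter, s, so f must be well above s/S. Raising S reveals smaller effects, provided that scatter does not rise in proportion.

The starter should therefore be grown without agitation. Leave a fresh colony in low-salt LB (1% tryptone, 0.5% yeast extract, 0.5% NaCl) at 37°C for about 24 hours. Mix only when harvesting, dilute promptly to OD600 0.05, and use that suspension for both control and treated wells.

The direction of the effect is more certain than its size. For each strain, estimate S and s from at least three independent static starters and three shaken ones of matching age.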